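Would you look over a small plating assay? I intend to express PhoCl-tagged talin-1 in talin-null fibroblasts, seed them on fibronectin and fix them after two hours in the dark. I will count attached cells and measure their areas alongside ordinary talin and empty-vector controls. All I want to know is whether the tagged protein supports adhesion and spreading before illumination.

Your assay suits that question. PhoCl in talin becomes misleading when a lack of collapse after violet light is taken to mean that the linkage is dispensable. Your cells remain dark until fixation, so the weak light response cannot affect the answer, and you need no different switch.

PhoCl-tagged talin does support adhesion and spreading before illumination, so expect rescue. Seed equal numbers, wash all dishes alike and compare cells with similar expression, using the empty vector as your baseline. Go ahead with the construct you have.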